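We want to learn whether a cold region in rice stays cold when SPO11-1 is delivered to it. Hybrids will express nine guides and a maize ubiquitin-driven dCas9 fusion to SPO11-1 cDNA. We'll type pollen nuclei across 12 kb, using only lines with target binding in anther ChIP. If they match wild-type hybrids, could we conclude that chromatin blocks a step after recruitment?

The obvious objection, that dCas9 cannot enter the region, is answered by your ChIP criterion.

Your inference also needs an intron-free copy to be as competent as its source gene. Such copies sometimes aren't, perhaps because necessary isoforms or expression cues disappear. Here dCas9 could bind perfectly while carrying an ineffective partner. This cDNA fusion can fail to rescue rice spo11-1 mutants, so you might credit chromatin with a defect of your construct. And in a cold region, most apparent recombinants could be typing errors that obscure a real difference.

You couldn't draw that conclusion yet. Use genomic SPO11-1 with its introns and, as the record across labs is mixed, verify that the intact fusion makes null plants fertile while dCas9 alone does not. Then type mixed parental pollen beside both hybrids and subtract its rate from each. If neither hybrid exceeds the mixture, report only that recombination is below your detection limit.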